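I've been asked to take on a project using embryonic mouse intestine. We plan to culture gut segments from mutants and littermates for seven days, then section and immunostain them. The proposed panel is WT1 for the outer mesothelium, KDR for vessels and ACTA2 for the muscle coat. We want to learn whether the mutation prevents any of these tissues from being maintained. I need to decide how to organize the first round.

I need to know whether these markers still identify their tissues after a week in a dish. In E12.5 mouse lungs grown for six to eight days at an air-liquid interface in RPMI with 10% fetal calf serum, WT1, ALDH1A2 and KDR don't reproduce their in vivo patterns, even in controls. The evidence is pictures with no numbers attached, and the cause is unresolved. ACTA2, TAGLN, EMCN and POSTN look much as usual there. I can't assume that either list carries over to gut, but going straight to mutants could mean blaming the gene for something controls also do.

First, I'll grow several independent control segments for all seven days.

Second, I'll collect uncultured gut at an early stage when the patterns are well defined, and at roughly the explants' total age. I'll add uncultured E14.5 lung, where WT1, ALDH1A2 and KDR are known to work. Everything gets identical fixation and sectioning.

Third, I'll stain the whole set in one run, adding ALDH1A2 and EMCN to my panel. Someone else will code the slides before I score them.

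Fourth, I'll interpret any failures. Bad staining in E14.5 lung means I troubleshoot the procedure. If older uncultured gut differs in the same way as the explants, I'll suspect tissue age. If only explants differ, the marker is unreliable in my cultures.

Fifth, I'll retain only markers that label their expected structures in both control explants and uncultured gut.

This selection won't repair anything, and it could leave me without a mesothelial marker. In that case I can try fewer days in culture or an independent lineage label, with no assurance that either will make the layer scorable.

I'll score mutant mesothelium in culture only if I can identify it reliably in matched controls. Otherwise, I'll use uncultured gut from a stage the mutants reach, or omit that end point.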